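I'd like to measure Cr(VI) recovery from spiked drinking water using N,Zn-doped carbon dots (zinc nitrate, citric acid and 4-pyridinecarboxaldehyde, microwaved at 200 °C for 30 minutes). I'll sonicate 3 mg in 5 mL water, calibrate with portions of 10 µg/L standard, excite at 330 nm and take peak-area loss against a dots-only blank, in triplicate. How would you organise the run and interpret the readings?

I'd start with the volumes, since adding standard also dilutes the dots, and a 5% dilution could look like roughly 5% quenching. That is easily avoided by giving every tube, including the blank, the same aliquot of one freshly sonicated 0.6 mg/mL suspension and the same final volume. The standard also caps my range, so if dots occupy half the volume, I can reach only 5 µg/L.

Next I'd consider whether other ions could bind the pyridyl, hydroxyl or carboxyl groups. Sodium, calcium and magnesium are abundant but bind relatively weakly and are poor quenchers, while copper and iron are more plausible interferents. However, a constant background quench drops out when I subtract the unspiked result. To spoil recovery, the water would have to change the response to added chromium by more than roughly 10 to 20%. Trace metals should occupy few of the sites on this much material, and anionic chromate is unlikely to compete directly with them, so I wouldn't expect that in ordinary drinking water. Alkalinity could shift the dots' protonation, so I'd keep the pH matched throughout.

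I'd therefore run the blank, five or six standards, unspiked water and water spiked at low, middle and high levels within the linear range, all in triplicate with the same incubation time. Exciting at 330 nm, I'd integrate a fixed emission window, plot (A₀ − A)/A₀ against final Cr(VI) concentration and correct sample results for dilution. Recovery is 100 × (spiked result − unspiked result)/concentration added. Greater area loss means more chromium, and recoveries of roughly 90 to 110% would support the method in that water. If the spike series had a clearly different slope from the standards, I'd use standard addition, and I'd confirm any signal in unspiked water independently before calling it native Cr(VI).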